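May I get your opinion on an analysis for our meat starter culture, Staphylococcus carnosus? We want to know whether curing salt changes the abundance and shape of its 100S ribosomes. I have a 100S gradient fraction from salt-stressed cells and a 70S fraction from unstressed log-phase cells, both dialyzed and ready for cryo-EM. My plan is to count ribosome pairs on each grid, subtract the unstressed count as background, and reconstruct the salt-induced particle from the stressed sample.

Drop the subtraction, because your background sample may contain abundant authentic dimers. S. carnosus makes the long version of hibernation promoting factor (HPF), whose two joined copies can each bind a ribosome. With just one bound, the complex is collected as 70S. A second, vacant ribosome probably joins later. Subtracting those pairs would remove real signal, and similar counts would not show that salt has no effect.

Get your background from a strain that lacks HPF or the C-terminal domain through which it dimerizes, frozen at the same ribosome concentration. Then handle the existing fractions as two experimental samples.

First, inspect each after dialysis for both singles and pairs. On a subset of micrographs, score monomers (M) and dimers (D) by eye, and express the paired fraction as 2D/(2D+M). This is a property of the grid. Selected, dialyzed peaks cannot tell you cellular abundance, for which whole-lysate gradient profiles are a better starting point.

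Second, use the scored images to benchmark automatic picking. Software tends to miscenter dimers because their mass lies at the ends, and classification in 2D and 3D does not always clear out the monomers. Resort to manual selection if you see this.

Third, establish that the partners repeatedly meet 30S to 30S. They can adopt widely different angles, so one unusual angle is not proof of a salt effect.

Fourth, classify all dimers together without losing their sample identities. Merge the sources if they are interspersed across classes, and otherwise keep them apart. Refine using a soft-edged mask over a single ribosome or subunit.

This expectation rests on one other species and one preparation method, and the timing of pairing is unknown. Check your own dialyzed 70S by assaying for HPF with an antibody or mass spectrometry and by repeating the gradient. New material at 100S would confirm dimers in solution.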